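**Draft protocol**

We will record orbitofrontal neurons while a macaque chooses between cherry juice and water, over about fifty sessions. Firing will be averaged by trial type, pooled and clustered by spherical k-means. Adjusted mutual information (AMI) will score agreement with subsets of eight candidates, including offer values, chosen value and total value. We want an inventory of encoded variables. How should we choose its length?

**Comments**

An inventory built on clusters assumes that different things land in different groups. Where they look nearly alike, an analysis can fold them together and return too few. DNA assembly does this with a clone carrying two identical vector backbones: it shows one, concealing that there are two separate inserts.

Your near-duplicates are the correlated value signals. Fifty sessions of shifting preference will probably spread their responses enough to obscure the boundaries. Taking the top AMI score would then drop real variables, especially as its chance correction penalises additions.

That maximum tends to give a conservative count, so choose length and membership separately.

1. Pool only sessions with identical trial types and similar relative values.
2. Inspect correlations among candidates to see which might merge.
3. Report the best AMI subset at every size.
4. Set the length by regression, adding variables while each explains at least another 5% of responses.
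5. Simulate that set with your own noise and session variability, and see how many variables the AMI peak recovers.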